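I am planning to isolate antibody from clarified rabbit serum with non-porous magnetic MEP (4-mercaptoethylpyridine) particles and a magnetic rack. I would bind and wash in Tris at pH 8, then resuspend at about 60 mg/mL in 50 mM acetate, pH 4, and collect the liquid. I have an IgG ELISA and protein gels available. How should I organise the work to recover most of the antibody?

What stands out is the very dense slurry paired with such dilute acetate. Even at 20 mg/mL particles, a single 50 mM elution leaves over four-fifths of the antibody bound. Tenfold stronger acetate releases about three-quarters at that concentration, but only about half at your 60 mg/mL, so both settings need attention.

1. Combine roughly 0.42 M acetic acid with 0.08 M sodium acetate, as final concentrations, and adjust to pH 4 to make the 0.5 M eluent.
2. Try it beside your 50 mM buffer on equal samples of loaded particles at 20 mg/mL, since not all labs see the same behaviour. Do this before experimenting with more acidic eluents.
3. Measure antibody by ELISA, purity on a gel and the pH of each eluate. Expect the stronger buffer to bring purity down from over 90% to about 75%.
4. Stay with 50 mM if it delivers enough. If it does not, accept the larger volume and give the main batch two ten-minute shakes in fresh 0.5 M acetate at 20 mg/mL, to collect about 90% of what bound.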